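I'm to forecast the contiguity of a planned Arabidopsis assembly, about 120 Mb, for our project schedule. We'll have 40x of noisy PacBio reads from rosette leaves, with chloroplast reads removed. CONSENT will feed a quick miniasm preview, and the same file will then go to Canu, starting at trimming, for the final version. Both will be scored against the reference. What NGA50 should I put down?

It would be easy to treat the preview as a floor. But that uses one program's success to certify input for another, which is also being denied its own preparation step. Whether data are clean enough depends on what receives them, and the more demanding tool can give the worse result.

Here Canu is probably the more demanding one, with overlap and trimming filters that reject what CONSENT leaves uncorrected. That explanation is unproven, but the practical outcome on such data is clear enough. Miniasm may reach a megabase or so, while Canu gives tens of kilobases, in thousands of contigs covering perhaps two-thirds of the genome. We would be replacing our preview with something much worse.

So I'll put down tens of kilobases for the plan as written, and ask that Canu start from raw reads instead. For that, hundreds of kilobases is a reasonable provisional figure. I won't label it final in advance, since miniasm can win on real reads even when simulations favour Canu. Nor is correction certain to help miniasm, so I'll schedule a raw-read run with polishing alongside. We'll choose on NGA50, misassemblies and base accuracy, after checking total length against 120 Mb.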